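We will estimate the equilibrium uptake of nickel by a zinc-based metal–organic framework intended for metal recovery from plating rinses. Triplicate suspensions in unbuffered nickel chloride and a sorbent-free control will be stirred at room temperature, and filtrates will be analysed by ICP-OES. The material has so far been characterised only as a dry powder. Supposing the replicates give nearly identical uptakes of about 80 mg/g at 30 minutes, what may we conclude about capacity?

That result will count only as 30-minute uptake. Frameworks that are unstable in solution can overshoot their final uptake, as is known for ZIF-8 with copper chloride. Even there, laboratories' findings conflict, so we will treat an overshoot with nickel as a possibility to test and will apply no numerical correction.

We will determine pH and freshly filtered nickel at 10, 20, 30, 75 and 120 minutes and 24 hours, and plot the concentrations alongside the control. Any upturn exceeding replicate variation will prompt finer filtration of a late sample. An upturn that withstands this will be read as release, without assigning a mechanism.

Capacity will be defined as q = (C₀ − C)V/m, where C₀ is starting nickel, C is its steady concentration, V is liquid volume and m is the mass of framework added.

If nickel drops and remains flat, later runs under identical conditions will use the earliest plateau time. If it has not settled, we will prolong the run. If it rebounds, we will report the late plateau as capacity and the peak as temporary.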